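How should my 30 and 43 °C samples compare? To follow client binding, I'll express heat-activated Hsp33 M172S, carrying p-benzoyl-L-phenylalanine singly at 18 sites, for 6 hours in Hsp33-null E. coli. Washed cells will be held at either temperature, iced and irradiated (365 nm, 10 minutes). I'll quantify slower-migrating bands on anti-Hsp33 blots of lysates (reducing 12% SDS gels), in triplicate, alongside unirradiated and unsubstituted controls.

Both sets are cold when the crosslinks form, so your comparison depends on what survives from the earlier incubation. If Hsp33 released its clients during chilling, the two would converge. Free activated protein may well refold, but Hsp33 is a holdase whose client complexes are long-lived, and efficient release and client refolding depend on the DnaK system, which is very slow on ice. Most complexes would have to dissociate within minutes to erase the difference. Some loss is more likely, so irradiate promptly and keep the cold interval equal.

The substitution could also alter the baseline. M172S is already poised to unfold, and a bulky benzophenone in the linker or its docking surface could partly activate it at 30 °C. Your unsubstituted control cannot reveal this, because it cannot photocrosslink. That could flatten the temperature response at individual sites, but is unlikely to do so at all 18, and each variant has its own 30 °C comparison. Keep the six-hour expression at or below 30 °C so that you do not activate both sets beforehand.

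Recovery is the error least likely to cancel. Heating creates aggregates that can carry bound Hsp33 into a pellet, so clearing the lysate could selectively discard the 43 °C signal. Whole-cell SDS lysates largely avoid this. Quantify the whole region above the monomer as a fraction of total lane signal, including material near the well.

I would expect stronger UV-dependent, slower-migrating bands or smears after 43 °C for variants with the probe at a binding surface, and weaker ones after 30 °C. Noncontact sites should show little at either temperature, while a few destabilised variants may crosslink at both. Unirradiated and unsubstituted controls should show essentially monomer. The increase will reflect both Hsp33 activation and the greater supply of unfolded clients, and a discrete band near twice the monomer mass could be an Hsp33 dimer, so the broader ladder is your better indicator of client binding.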